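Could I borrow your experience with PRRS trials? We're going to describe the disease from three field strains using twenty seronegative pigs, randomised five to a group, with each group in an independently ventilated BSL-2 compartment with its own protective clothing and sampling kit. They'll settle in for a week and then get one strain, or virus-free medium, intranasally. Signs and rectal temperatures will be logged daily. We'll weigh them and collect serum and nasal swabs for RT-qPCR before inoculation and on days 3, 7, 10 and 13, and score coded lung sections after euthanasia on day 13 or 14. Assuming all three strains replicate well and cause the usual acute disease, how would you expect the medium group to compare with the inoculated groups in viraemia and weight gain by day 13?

I'd expect the medium group to stay RT-qPCR negative throughout and gain the most weight, while all three inoculated groups become viraemic and grow more slowly.

The inoculated pigs should mostly be serum positive by day 3, peak at around days 7 to 10, and still be positive on day 13, since PRRS viraemia in young pigs usually lasts several weeks. Fever and reduced appetite will cost them growth, probably most visibly in the second week. As a rough estimate, daily gain might be 20 to 50% below that of the controls, depending on strain and age.

Could virus get from one compartment into another and blur that contrast? It would need a route, chiefly shared air, pig contact, or contaminated clothing and equipment. You have separate compartments, independent ventilation, and dedicated clothing and sampling kit, so those routes are covered, and the trial lasts only two weeks. Transfer would take a real breach, and your serial samples from the controls would very likely reveal one into their room. I see no reason to expect it here.

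Randomisation and the settling week should keep starting differences small, and the medium inoculation gives the controls the same handling. With five pigs per group, weight gain will be noisier than viraemia, so a milder strain's deficit may fall short of statistical significance. By day 13, you should have virus-free, normally growing controls beside three viraemic groups with lower average gains.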